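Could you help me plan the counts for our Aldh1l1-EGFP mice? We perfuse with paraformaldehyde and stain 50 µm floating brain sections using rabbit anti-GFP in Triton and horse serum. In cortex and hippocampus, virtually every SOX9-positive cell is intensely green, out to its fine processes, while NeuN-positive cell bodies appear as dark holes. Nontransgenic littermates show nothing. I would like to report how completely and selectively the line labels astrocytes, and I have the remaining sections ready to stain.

Your current protocol is suitable. The time to worry in aldehyde-fixed brain is when neurons stain well and astrocytes look weak or absent. Fixation may then be hiding astrocytic GFP, and heated sections should be compared with unheated neighbors. In your tissue, virtually all astrocytes are already bright, including their thin processes, so there is no missing astrocyte population to recover. Go ahead without retrieval.

1. Choose evenly spaced sections through both regions from each mouse, and include nontransgenic sections in every staining batch.
2. Wash in 0.1 M phosphate buffer and block as usual. Phosphate buffer with 0.4% Triton X-100 and 10% horse serum for 12 hours at 4°C is suitable.
3. Incubate for 12 hours at 4°C in that solution with rabbit anti-GFP and either anti-SOX9 or anti-NeuN raised in another species. Keep the dilutions that already work for you.
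4. Wash, add fluorescent secondaries at 1:1,000 overnight at 4°C, wash again and mount.
5. Select fields in the marker channel, then collect confocal stacks at constant settings. Avoid saturating the GFP signal.
6. Define the positive threshold from the nontransgenic sections.
7. Score cell bodies in individual optical planes. Astrocyte processes wrap around neurons, so a projection can make an unlabeled neuron appear green. Exclude the dentate subgranular zone, where progenitors also express SOX9.
8. Calculate completeness as cells positive for both GFP and SOX9 divided by all SOX9-positive cells. Calculate selectivity as the same numerator divided by all GFP-positive cells.
9. Calculate neuronal labeling as cells positive for both GFP and NeuN divided by all NeuN-positive cells.
10. Report each region separately, treating the mouse as the unit of replication.

If the counts agree with your first images, you can describe the line as labeling nearly all astrocytes in these regions, with little or no detectable neuronal labeling.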